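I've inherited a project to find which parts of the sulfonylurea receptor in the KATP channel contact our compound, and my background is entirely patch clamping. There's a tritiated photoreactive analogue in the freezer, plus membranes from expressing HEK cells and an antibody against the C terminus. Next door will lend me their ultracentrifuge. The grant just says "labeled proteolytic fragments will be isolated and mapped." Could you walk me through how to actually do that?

You attach the drug with UV, partially cut the receptor, and ask which radioactive pieces retain the C terminus. Their sizes bracket the site.

1. With tritium authorization in place, confirm that the old probe still binds by filtration assay.
2. Incubate about 200 µg of membranes with probe near its Kd for an hour in darkness, with and without 100-fold excess cold compound.
3. Irradiate on ice, typically at 365 nm for diazirines or benzophenones and shorter wavelengths for simple aryl azides. Wash by pelleting at 100,000 g for 45 minutes. Confirm competable labeling around 140 to 180 kDa.
4. Digest aliquots with trypsin at 1:1000 to 1:30 by weight for 15 minutes at room temperature, then stop with 2 mM AEBSF.
5. Dissolve in 1% SDS, dilute tenfold into Triton buffer and immunoprecipitate. Denaturation matters because cut pieces otherwise stay associated.
6. Run duplicate gel lanes without boiling. Blot one with your antibody, and cut the other into 2 mm slices to solubilize and count.

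The site lies between the cuts producing the smallest labeled and largest unlabeled antibody-reactive fragments. Run the unbound material too, since a site near the N terminus will end up there.

Expect roughly domain resolution. Refine it with V8 protease or coexpressed receptor halves, then mutate candidate residues and patch them.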